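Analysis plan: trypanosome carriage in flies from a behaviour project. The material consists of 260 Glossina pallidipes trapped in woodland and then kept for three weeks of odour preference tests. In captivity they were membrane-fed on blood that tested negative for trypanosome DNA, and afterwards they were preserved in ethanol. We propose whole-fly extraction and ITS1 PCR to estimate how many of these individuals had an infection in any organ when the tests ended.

Whole-fly extraction will go ahead as proposed. It would overstate infection in flies preserved at the trap, because DNA from swallowed trypanosomes reportedly remains in abdomens for up to eight days. For that material we would use the head and proboscis, which appear to clear within 24 hours and still yield T. vivax, T. congolense, T. brucei and Sodalis.

These flies, however, had their last possible infected meal at least 21 days before preservation. Although the eight-day figure is preliminary, the margin is wide, and the captive diet supplied no further parasite DNA. An abdominal signal can therefore be read as infection. Using heads alone would lose the midgut infections that our question includes.

We will homogenise each fly, purify its DNA on a column and run ITS1 PCR alongside extraction blanks. Negatives will be checked with a tsetse PCR, and representative positives will be sequenced. For each parasite species, prevalence will be positives divided by flies with amplifiable DNA, with a 95% binomial interval. We will make no claim about transmissibility.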